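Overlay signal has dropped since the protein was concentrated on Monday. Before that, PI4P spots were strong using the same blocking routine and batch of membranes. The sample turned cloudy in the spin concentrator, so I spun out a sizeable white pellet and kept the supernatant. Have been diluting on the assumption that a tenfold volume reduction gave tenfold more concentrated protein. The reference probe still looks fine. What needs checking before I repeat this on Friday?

Most likely much of the protein ended up in that pellet, so you're adding far less than you think. The normal reference probe argues against the membranes.

1. Respin the supernatant cold for 10 minutes at top speed and measure it by A280 or Bradford against its buffer.
2. Run supernatant, pellet and any original sample on a gel to confirm the loss.
3. Repeat at the previously successful concentration, using the measured value, ideally beside some unconcentrated protein.

If the signal is still weak at matched concentration, the remaining protein is probably damaged, so use a fresh aliquot or prep. Overlays usually need only about 1 µg/mL, so you can probably skip concentrating. If you must concentrate, use short spins, mix between them, and stop well short of tenfold.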